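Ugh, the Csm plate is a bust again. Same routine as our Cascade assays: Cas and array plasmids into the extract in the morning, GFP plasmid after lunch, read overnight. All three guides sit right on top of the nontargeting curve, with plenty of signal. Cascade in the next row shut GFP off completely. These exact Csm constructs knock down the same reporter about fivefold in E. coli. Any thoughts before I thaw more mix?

I suspect the morning head start, so add the Cas, array and GFP plasmids together. Pre-expression strengthens Cascade repression but can make a working Csm look dead. The reason is unclear, and it may not hold for every III-A system. Cascade only has to occupy a few nanomolar DNA, whereas Csm may struggle to keep clearing mRNA in an aging extract. Your E. coli result largely clears the guides and constructs.

Next most likely is too little active complex for the amount of reporter. If your routine runs at 29°C and the cells grew at 37°C, try 37°C next. Before thawing anything, also check what the cells supplied, such as T7 polymerase, inducer or a separate Cas6 or Csm6 plasmid.

Then run your best guide on both schedules in duplicate, each against its own nontargeting control. Read as soon as the reporter goes in, and compare slopes over the first two hours as well as overnight endpoints. In a few extra wells with everything added together, try a fifth and a twenty-fifth of the usual reporter dose. Separation only at low doses means Csm was swamped.

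If nothing separates, use RT-qPCR across the target site after DNase treatment to look for cleavage that GFP misses. No cleavage would send me to Csm purified from your working E. coli strain, added at around 100 to 500 nM. Even when it works, expect partial knockdown, given that cells only manage fivefold and any GFP that slips through persists without growth to dilute it.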